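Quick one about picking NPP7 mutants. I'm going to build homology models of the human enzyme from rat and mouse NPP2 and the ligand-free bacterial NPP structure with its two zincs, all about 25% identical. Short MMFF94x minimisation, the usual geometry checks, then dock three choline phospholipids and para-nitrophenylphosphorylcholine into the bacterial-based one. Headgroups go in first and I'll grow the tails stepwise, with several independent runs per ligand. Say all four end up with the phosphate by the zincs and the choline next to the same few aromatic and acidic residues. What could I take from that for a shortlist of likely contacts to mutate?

My first thought is whether an empty template gives me the wrong pocket. For that to spoil a shortlist, binding would have to move loops enough to change which residues line the site. The NPP catalytic core is largely preformed, organised around two zincs and the nucleophilic threonine, so I'd expect mainly side-chain adjustments. Those could alter distances and scores while leaving the neighbouring residues much the same. The bacterial template is also a sensible choice, since NPP2 lacks a loop that shapes this pocket in other family members.

I'm more wary of the alignment at 25% identity. The metal ligands anchor the core well, but a loop shifted by one residue could point the wrong side chain inward, and minimisation and geometry checks wouldn't reveal it. That could plausibly cost me a candidate or two, though probably not the whole site. I'd favour residues conserved among NPP7 orthologues and placed consistently across the models, and check them against the available human NPP7 crystal structure before ordering primers.

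I also wouldn't count four ligands as four independent confirmations, because they share a headgroup that was placed first in the same model. Still, phosphate at the zincs fits the known chemistry, and aromatic rings with nearby carboxylates make a plausible home for a quaternary ammonium group. That is enough for choosing experiments.

So I'd take those recurring aromatic and acidic residues as a reasonable shortlist of likely choline contacts, giving much less weight to tail contacts or score rankings. I'd mutate the aromatics to leucine or alanine and the acids to their amides or alanine, leaving out the zinc ligands and using a nucleophile mutant as the inactive control. With expression checked, impaired hydrolysis of both the lipids and para-nitrophenylphosphorylcholine would support a headgroup role, while a lipid-only defect would suggest tail or interface recognition.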